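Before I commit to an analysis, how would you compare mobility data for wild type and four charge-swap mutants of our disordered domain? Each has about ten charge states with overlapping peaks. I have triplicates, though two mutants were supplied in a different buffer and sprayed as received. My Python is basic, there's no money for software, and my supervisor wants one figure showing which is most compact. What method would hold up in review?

I would compare intensity-weighted mean cross sections, without fitting the overlapping peaks, because Gaussian components are hard to defend for a disordered protein.

First, exchange the two odd mutants into the same ammonium acetate solution as the others and rerun them alongside wild type. Buffer changes both charging and compactness, so it is currently confounded with mutation. Match the concentration too, because even ammonium acetate screens attraction between oppositely charged regions, which can expand the chain and mimic or mask a charge swap. If you cannot rerun them, get wild type measured in their buffer, or show them separately without ranking them.

Export each charge state's arrival-time distribution and calibrate it to cross section. For each replicate, calculate each charge state's mean, then average these using their integrated intensities as weights. A spreadsheet is enough, and UniDec is free if you want help extracting the data. Use the same extraction rules throughout.

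Make one figure with two panels: overlaid, area-normalised distributions summed over charge states with the same weights, and mean cross sections showing all three replicates with 95% confidence intervals. Use one-way ANOVA with Tukey's test to support a ranking, with replicates, ideally independent preparations, as the unit.

Reviewers will ask whether the swaps simply changed charging, so check the order at matched charge states and put that in the supplement, bearing in mind that real expansion can appear mainly as a shift to higher charge. If the order changes or the top two are indistinguishable, say so, and describe the result as gas-phase compactness at the stated buffer concentration.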